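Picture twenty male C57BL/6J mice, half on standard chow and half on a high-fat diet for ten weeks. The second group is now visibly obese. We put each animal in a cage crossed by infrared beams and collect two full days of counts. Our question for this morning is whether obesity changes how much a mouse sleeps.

A quick analysis could announce that sleep is unchanged and miss an extra hour or two every day. Call 40 seconds without a beam break sleep, and the excess that EEG reveals in obese mice can vanish. You might try 20, 30 or 50 seconds, but those fail as well, so their agreement means little. Remember, too, that a mouse newly on fatty food can sleep like an obese mouse while staying much more active. So report your counts as locomotor activity, and compare sleep by recording EEG and EMG in both groups.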